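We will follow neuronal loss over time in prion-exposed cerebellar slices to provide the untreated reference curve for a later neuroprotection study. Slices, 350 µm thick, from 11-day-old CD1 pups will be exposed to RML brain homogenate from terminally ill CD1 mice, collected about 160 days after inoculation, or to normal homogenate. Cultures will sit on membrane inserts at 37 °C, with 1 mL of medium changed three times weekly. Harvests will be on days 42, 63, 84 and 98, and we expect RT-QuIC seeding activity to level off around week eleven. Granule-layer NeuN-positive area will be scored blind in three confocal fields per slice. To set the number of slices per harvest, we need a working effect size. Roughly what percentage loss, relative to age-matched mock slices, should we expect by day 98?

The tempting figure is a large one, perhaps half the granule layer, because prion-infected slices can degenerate within weeks. But that fast course is typical of tissue overexpressing PrP. CD1 pups have ordinary levels, and the pace of prion disease depends strongly on PrP supply.

Could the infection simply fail? RML passaged in CD1 meets no transmission barrier here, so I doubt it. The homogenate also delivers debris and inflammatory material, but any acute injury should be long over by day 42, and normal homogenate controls for much of it. Medium changes remove some released prions, yet cell-associated spread should continue. Three months on a membrane will thin the slices and cost neurons, but the mocks age too, so that mainly adds scatter.

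The inoculum does tell me something else, though. Its donors are the same stock as the slices, and they needed about 160 days to reach terminal disease. Day 98 is only about 60% of that interval, when such mice would typically still look well, with substantial neuronal death yet to come. Slices can run faster than animals because exposure is direct, so I can't transfer that clock exactly. Still, the expected seeding plateau around day 77 doesn't suggest they will be far advanced. Seeding measures replication, and in wild-type animals it can level off well before overt degeneration. The last harvest allows just three further weeks. NeuN area is also a late readout, since synapses can be damaged while densely packed granule cell bodies remain, and three fields per slice could easily miss a small deficit.

My working forecast is therefore about 5% loss at day 98, plausibly zero to 15%, and probably indistinguishable from mock. I'm moderately confident, as this is inferred from kinetics. I wouldn't size a neuroprotection study on so small a window. I'd first run a small pilot extending beyond day 98, as long as the mocks stay healthy, and set slice numbers from the loss and variance it shows.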